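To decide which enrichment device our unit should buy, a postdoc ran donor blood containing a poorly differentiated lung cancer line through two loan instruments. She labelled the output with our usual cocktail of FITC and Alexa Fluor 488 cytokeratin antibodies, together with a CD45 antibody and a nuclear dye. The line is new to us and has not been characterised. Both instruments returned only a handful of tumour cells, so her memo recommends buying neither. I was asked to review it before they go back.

A recovery count arises from two events in succession: the cell survives enrichment, and it then glows brightly enough to be scored. The memo assigns every missing cell to the first event. If this line has little cytokeratin, however, our direct conjugates could reveal only about a tenth of the cells delivered, making even a perfect device look useless. The cocktail's wide isoform coverage cannot compensate for having so little protein to bind.

I recommend repeating the evaluation with two antibody layers, which put several fluorescent secondaries on every primary.

First, order unlabelled CK3-6H5, AE1 and AE3, all mouse IgG1, and an Alexa Fluor 488 secondary specific for that subclass. Pair them with CD45-PE clone 5B1, an IgG2a. Using HI30, J33 or a general anti-mouse secondary would bring leukocytes into the cytokeratin channel.

Next, immobilise, fix and permeabilise the cells. Dilute the reagents in PBS containing 1% BSA, 0.05% Tween 20 and Fc receptor block. Give the primaries 30 minutes at room temperature, beginning at 5 µg/mL. After three washes, allow 20 minutes for the secondary at 10 µg/mL, CD45-PE at about 1:11 and DAPI at 0.5 µg/mL. Wash three more times, image, and score nucleated, cytokeratin-positive, CD45-negative cells.

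Tune concentrations, exposure and cutoff on the faintest relevant line, unspiked blood and a preparation without cytokeratin primaries. Then give each instrument replicate spikes of about 10, 100 and 1,000 cells. Compute 100 × detected / spiked and confirm that counts rise in proportion to input.

Finally, count cells before staining, using a separate tracking dye to identify the spike, and stain matched aliquots both ways. Cells already absent point to enrichment losses, whereas cells revealed only by amplification implicate our cocktail.

Recovery will remain incomplete, and a line without cytokeratin will need another marker. The protocol's benefit is not established across platforms, so the purchase should rest on these checks.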